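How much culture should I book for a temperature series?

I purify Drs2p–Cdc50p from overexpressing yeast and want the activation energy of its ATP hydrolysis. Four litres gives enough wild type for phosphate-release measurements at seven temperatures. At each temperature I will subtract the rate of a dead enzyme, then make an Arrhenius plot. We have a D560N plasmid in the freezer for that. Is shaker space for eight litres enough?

Best answer: Probably not with that plasmid. Mutating the phosphorylated aspartate sharply lowers expression of both Drs2p and Cdc50p, so four litres would give little complex. Concentrating it could inflate contaminant activity and distort your plot. Make the dephosphorylation mutant E342Q instead, which is inactive, retains Cdc50p and purifies at wild-type levels.

The D560N shortfall is known only qualitatively, so run a small purification beside wild type before booking. Divide mutant yield per litre by wild-type yield per litre to get r. Your control needs 4/r litres, or about four with E342Q.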